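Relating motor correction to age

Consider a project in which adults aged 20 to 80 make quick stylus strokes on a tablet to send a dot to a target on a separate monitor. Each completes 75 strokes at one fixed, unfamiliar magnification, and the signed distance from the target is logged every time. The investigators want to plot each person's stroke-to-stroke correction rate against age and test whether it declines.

The age trend depends on which strokes supply each rate. Opening strokes mainly reflect learning the magnification and drag the estimate down, so worse initial guesses in older adults could masquerade as weaker correction.

Isolate everyone's steady state first. Grow a window backward from the final ten strokes to the entire series, and retain whichever gives the narrowest 95% confidence interval for the robust mean error. Check that those errors are level and near zero. Using only them, robustly regress error change on current error, including an intercept, and carry minus the slope into the age analysis.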